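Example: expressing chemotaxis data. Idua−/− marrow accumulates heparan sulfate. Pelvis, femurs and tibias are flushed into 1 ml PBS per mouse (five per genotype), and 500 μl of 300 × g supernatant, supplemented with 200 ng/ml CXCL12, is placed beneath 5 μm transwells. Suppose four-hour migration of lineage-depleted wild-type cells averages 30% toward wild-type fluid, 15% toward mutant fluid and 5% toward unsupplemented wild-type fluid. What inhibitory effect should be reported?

I first need to separate total migration from the response to added CXCL12. Total migration falls from 30% to 15%, a halving. Subtracting the 5% background leaves 25 and 10 percentage points, a 60% reduction.

That subtraction assumes both fluids have the same background, although only wild-type was measured. If the mutant background were anywhere from zero to 5%, inhibition would be 40 to 60%, so the effect remains substantial.

Could endogenous CXCL12 be saturating the response? It would need to rival the added 200 ng/ml, whereas marrow flushed into a millilitre probably supplies a few ng/ml at most, as a rough estimate. The sixfold rise on supplementation also shows that wild-type fluid is far from saturating. Other proteins are present in both preparations, and nothing here suggests a large difference, though the comparison measures the whole fluid.

I would report 50% lower migration toward mutant than wild-type marrow fluid (15% versus 30% of input), equivalent to about 60% inhibition of CXCL12-induced migration if the 5% background is shared. This is consistent with excess heparan sulfate sequestering CXCL12, and reversal by heparinase would establish that attribution.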